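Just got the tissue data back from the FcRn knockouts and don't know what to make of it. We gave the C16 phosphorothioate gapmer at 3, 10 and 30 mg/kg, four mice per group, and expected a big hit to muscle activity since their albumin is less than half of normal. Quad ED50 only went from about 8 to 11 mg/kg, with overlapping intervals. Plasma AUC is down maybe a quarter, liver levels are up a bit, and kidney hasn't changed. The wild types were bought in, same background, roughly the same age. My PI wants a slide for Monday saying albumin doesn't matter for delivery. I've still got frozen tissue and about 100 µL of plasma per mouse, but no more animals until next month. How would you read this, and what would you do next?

I'd read this as inconclusive about albumin. Even at 40% of normal, these mice have roughly 200 µM, probably enough to keep most of a C16 gapmer bound. The modest AUC drop and unchanged kidney levels fit that. The knockout also removes FcRn recycling, and four mice per group with bought-in controls could easily hide a real 1.4-fold shift.

For Monday, I'd title the slide "Muscle activity is largely retained in FcRn knockouts despite reduced albumin" and show individual animals and the ED50 ratio with its confidence interval, from a joint fit.

With the stored samples, I would do the following:

- Measure quad ASO by hybridization ELISA or LC-MS and plot knockdown against it, to separate delivery from potency. Add heart if you have it.
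- Measure albumin and lipids in each mouse, which should take under 20 µL.
- Pool about 20 µL per mouse by genotype, spike in labelled gapmer near its peak plasma concentration, and run SEC. A retained albumin-region peak would fit spare capacity, or binding to similarly sized proteins that hold the phosphorothioate backbone, possibly histidine-rich glycoprotein. Deplete albumin from that fraction and see whether the gapmer goes with it. A move to lipoproteins would suggest compensation and might explain the liver increase. Freezing alters lipoproteins, so match the handling.

Next month, use littermates, about eight per group, with an unconjugated gapmer comparator. Albumin-null mice would be the more direct test, although their raised lipids also need accounting for. Their other plasma proteins rise too and may take over as carriers, so even unchanged potency there wouldn't show that albumin normally plays no part.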